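A total comes out low whenever part of the target takes a form that the detector cannot see. I met this twice in today's reading.

Calcium uptake by red cells is measured from the magnetic resonance peaks of a calcium binder. A third, calcium-carrying form of the binder, probably attached to protein, flattens into the baseline at room temperature, so the usual two peaks understate uptake.

Oxidation of the enzyme PTEN is measured on antibody blots. One oxidant yields a form that a common antibody barely detects, probably because its binding site is hidden, so oxidation is understated too. The mechanisms differ, but both methods score unseen material as absent.

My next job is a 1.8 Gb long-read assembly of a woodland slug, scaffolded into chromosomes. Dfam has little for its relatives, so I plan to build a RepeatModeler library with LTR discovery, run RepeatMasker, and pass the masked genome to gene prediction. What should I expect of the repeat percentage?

I would again be asking a selective detector for a total. The library is my antibody, and it is made for interspersed elements. RepeatMasker adds tandem repeats with short units, but long satellite arrays can escape both. I expect a believable figure that is too low, with satellites passing as unique sequence. The gap can reach about a quarter of an assembly, though the evidence is too thin for a correction factor.

No sample treatment will reveal my missing form, so I need another search. I will hardmask interspersed repeats in a copy and run Tandem Repeats Finder with `2 7 7 80 10 50 500 -d -h -l 10`. I will check class percentages with HiTE and report ranges, since they can differ even when interspersed totals agree. The merged union of tandem and RepeatMasker intervals will supply both my total and the softmask on the original assembly.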